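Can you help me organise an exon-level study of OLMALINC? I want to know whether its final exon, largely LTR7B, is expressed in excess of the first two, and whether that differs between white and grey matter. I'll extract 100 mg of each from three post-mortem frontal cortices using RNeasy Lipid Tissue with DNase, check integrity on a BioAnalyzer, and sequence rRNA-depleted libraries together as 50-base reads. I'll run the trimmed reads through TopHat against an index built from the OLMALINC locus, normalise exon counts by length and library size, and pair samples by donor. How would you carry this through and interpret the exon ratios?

The exon ratio depends on each read being assigned to its true source. These libraries contain RNA from the whole transcriptome, including other LTR7 copies within independent transcripts and the introns retained by rRNA depletion. An index containing only OLMALINC offers those reads nowhere else to align. Any 50-base read within the mismatch allowance will land on the final exon and appear uniquely mapped, so filtering on mapping quality will not remove it.

This could easily dominate the result. LTR7-family copies number in the thousands, and although only some will be both expressed and sufficiently similar, their combined contribution need only equal that of one lncRNA to double the apparent exon signal. Unique sequence in the first two exons receives no equivalent boost. Length and library normalisation leave the excess intact, and donor pairing cannot cancel it because repeat expression may differ between white and grey matter.

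Post-mortem degradation could also skew coverage, but this is a smaller concern with rRNA depletion than with poly(A) selection, provided integrity is similar within pairs.

As planned, the analysis is likely to show an inflated final exon, possibly with a spurious tissue difference. The extraction and sequencing can stay, but reads should be aligned to the whole genome with splice annotation. Only uniquely mapped reads should be counted, with each exon normalised by its uniquely mappable length at 50 bases, since using full length would then understate the repeat exon. The log ratio of final to first-two-exon coverage can then be compared within each donor, with library size cancelling from that ratio. Junction reads and efficiency-calibrated RT-qPCR anchored in unique sequence should confirm that the signal belongs to OLMALINC, and longer paired reads will be needed if too little is mappable. Only an excess surviving these steps would suggest alternative isoforms or separate initiation near the LTR.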